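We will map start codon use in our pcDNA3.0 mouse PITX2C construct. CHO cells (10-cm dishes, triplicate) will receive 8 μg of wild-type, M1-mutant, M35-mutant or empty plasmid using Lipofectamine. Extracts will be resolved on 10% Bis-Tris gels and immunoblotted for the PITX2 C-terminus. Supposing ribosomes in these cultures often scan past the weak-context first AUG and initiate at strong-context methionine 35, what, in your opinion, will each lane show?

The wild-type lane should show two bands, full-length PITX2C at roughly 36 kDa and a shorter form at roughly 32 kDa. The M1 mutant should show only the lower band, and the M35 mutant only the upper. The empty-vector lane should show neither, and any background bands there should appear in all four lanes.

The pattern follows from scanning. On wild-type mRNA, some ribosomes start at the weak first AUG, while many pass it and start at methionine 35. The two codons are in frame, so both products carry the C-terminus that your antibody detects. The missing 34 residues account for a little under 4 kDa, about a tenth of the protein's mass, which a 10% Bis-Tris gel can resolve.

Removing the first AUG abolishes the long form and lets the ribosomes that would have started there continue to methionine 35, so the lower band should be at least as strong as in wild type, and probably stronger. Changing methionine 35 removes the short form's start site and leaves a full-length protein with one substitution. That upper band should stay near its wild-type intensity, because ribosomes that have already passed the first AUG are not redirected to it.

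One might wonder whether overexpressing a cloned sequence in CHO cells could produce a short form that mouse tissues never make. That would matter for a claim about the native gene, whose leader sequence and cellular setting may differ. Your question, though, is which start codons this construct uses in these cells, and the mutants test that directly. They also distinguish initiation from breakdown, since a fragment of the full-length protein could not persist in the M1 mutant, where its parent is absent.

The design suits its purpose, and reciprocal loss of the two bands across your triplicates would assign them to M1 and M35.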